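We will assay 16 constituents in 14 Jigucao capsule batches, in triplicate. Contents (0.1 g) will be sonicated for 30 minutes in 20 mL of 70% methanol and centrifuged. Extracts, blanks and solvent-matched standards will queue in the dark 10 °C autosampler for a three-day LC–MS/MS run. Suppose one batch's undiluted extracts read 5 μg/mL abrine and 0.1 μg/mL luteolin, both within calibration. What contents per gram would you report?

I start with the powder: 0.1 g in 20 mL means each μg/mL represents 0.2 mg/g. Could much stay in the pellet? Abrine, which is N-methyltryptophan, and luteolin are both far below their solubility limits here, and half an hour's sonication in 200 mL of solvent per gram should extract them well. Liquid trapped in the pellet has the same concentration as the supernatant, so it needs no correction.

Next comes the three-day wait. Luteolin can oxidize, or be released from glycosides, but cold, dark 70% methanol without added acid or base favours neither. I would expect little change in either analyte in capped vials, and a reinjected extract would show any drift.

Finally, solvent standards do not correct for ion suppression by the extract. That is my largest uncertainty, especially for trace luteolin, but the preparation is fairly dilute and is separated chromatographically. Nothing given indicates a substantial bias, and routine spike recovery would check it.

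I would report abrine as 5 × 20 / 0.1 = 1,000 μg/g, or 1.0 mg/g, and free luteolin as 0.1 × 20 / 0.1 = 20 μg/g, or 0.020 mg/g, both per gram of capsule contents.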